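Does a good yield prove that a protein was made correctly? Bacteria can be engineered to insert phosphoserine at a stop codon. In strains unable to terminate there, failed insertion simply puts in an ordinary amino acid, so abundant protein may mostly lack phosphate. Whenever a substitute process can finish a job, the intended one gets undeserved credit. Keep that in mind as we turn to your plan.

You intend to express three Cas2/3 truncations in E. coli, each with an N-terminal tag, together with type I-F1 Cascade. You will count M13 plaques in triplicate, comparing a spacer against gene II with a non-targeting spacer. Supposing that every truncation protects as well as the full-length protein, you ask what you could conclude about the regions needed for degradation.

Your missing plaques, like that yield, show only that the job got done. Degradation is the intended process, and Cascade binding is the substitute. You could declare all three regions dispensable when each truncation had killed the enzyme. Your non-targeting spacer would give no warning, as it abolishes binding and cutting at once.

Cascade of this type can suppress M13 with no Cas2/3 present, so that result would tell you nothing about the truncations, even about residual activity. Please transform your strains with a multicopy plasmid carrying the protospacer and PAM, and separately with a non-target plasmid. Divide non-target by target colonies per microgram, and do the experiment at least three times. Include full-length Cas2/3 and a Cascade-only strain, since binding costs some colonies too. Once those two are clearly separated, call a truncation active only if it interferes more than Cascade does alone.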